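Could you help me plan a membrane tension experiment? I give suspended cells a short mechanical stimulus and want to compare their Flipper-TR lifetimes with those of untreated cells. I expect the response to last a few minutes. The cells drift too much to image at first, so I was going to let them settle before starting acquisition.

The response could vanish while they settle, so capture it first. Lifetime differences can persist in cells labeled alive and then fixed.

Load the probe before stimulating. Fix one aliquot untreated, one immediately after the stimulus and one ten minutes later, giving each 4% paraformaldehyde for 15 minutes at room temperature. Rinse twice, then settle, image and compare these fixed groups.

Evidence across cell types is lacking, so process isotonic and osmotically swollen cells identically. The swollen ones should read higher. If they don't, shorten the delay or image live before trusting a negative result.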